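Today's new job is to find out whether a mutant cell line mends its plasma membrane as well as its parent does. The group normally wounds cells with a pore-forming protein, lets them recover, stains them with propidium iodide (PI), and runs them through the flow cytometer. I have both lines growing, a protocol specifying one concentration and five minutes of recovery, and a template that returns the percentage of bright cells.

PI uptake can be graded, so a cell that has closed most of its wounds may be only slightly brighter than an untouched one. A partial defect could therefore nudge the dim peak rightward, or add a middle population, without crossing a gate in the valley.

My boundary belongs at the upper edge of the unwounded cells. I will use their 99th percentile after excluding dead cells, check it for each line, and leave it fixed across doses.

The protocol needs changing too, since five minutes after mild injury may be enough for even a slow mutant. I will titrate the protein, allow one to two minutes at 37 °C with calcium, chill, and only then stain. At each dose I will calculate 100 × (P − P₀)/(100 − P₀), where P and P₀ are the wounded and unwounded percentages above my boundary. Calcium-free tubes will tell me whether both lines were injured equally.

The support for this is limited, and labs disagree. I will overlay my own histograms to see whether the dim peak moves at all.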